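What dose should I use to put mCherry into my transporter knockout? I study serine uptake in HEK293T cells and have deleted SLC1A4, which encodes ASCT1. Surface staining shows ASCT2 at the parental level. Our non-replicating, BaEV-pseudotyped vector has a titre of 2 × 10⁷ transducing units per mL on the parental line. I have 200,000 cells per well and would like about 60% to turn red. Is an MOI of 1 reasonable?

A vector's titre mostly reflects the best receptor on the cells used to measure it. For BaEV on HEK293T cells, that receptor is ASCT2. The titre becomes misleading when a target has lost ASCT2 and relies on human ASCT1, which supports cell fusion but very little vector entry. The effective titre can then fall about a thousandfold, and you would need to change envelope or measure entry on that clone.

Your cells have parental levels of ASCT2, so this penalty does not apply. You removed the transporter that contributes little to entry, and you can use the titre as it stands.

The expected positive fraction is f = 1 − exp(−MOI), which gives about 63% at an MOI of 1. For 200,000 cells you need 200,000 transducing units, or 10 µL of your stock per well. Use the same conditions as in the titration, keep an untransduced well for gating, and read mCherry after about three days. There is no reason to add extra vector or switch envelopes.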